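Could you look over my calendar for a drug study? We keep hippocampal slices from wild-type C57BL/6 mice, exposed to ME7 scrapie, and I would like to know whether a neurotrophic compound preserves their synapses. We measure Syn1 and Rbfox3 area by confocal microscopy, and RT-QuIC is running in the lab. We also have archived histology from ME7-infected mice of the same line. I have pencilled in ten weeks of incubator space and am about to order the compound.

Hold the order, because ten weeks may end before there is damage to prevent. Wild-type slices can be as slow as the animal. In CD1 cerebellum with RML, prions level off around week 11, yet loss appears around week 20, putting comparisons at days 140–168. Those dates rest on thin evidence and do not transfer to your system, so establish your own.

1. Use your archived histology to find when hippocampal synapses and neurons disappear. Treat that as a starting estimate, since slices can lag behind animals.
2. Pilot untreated infected slices and mocks, harvesting every 28 days until beyond that date. Good cerebellar cultures can last 24 weeks, but check that yours do.
3. Follow seeding activity, and continue after it flattens, because degeneration may be months behind.
4. Place the drug comparison, and most replicates, where infected slices clearly have less staining than age-matched mocks. Order compound for that whole period.

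If untreated slices in the final experiment show no loss, report protection as undetermined.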